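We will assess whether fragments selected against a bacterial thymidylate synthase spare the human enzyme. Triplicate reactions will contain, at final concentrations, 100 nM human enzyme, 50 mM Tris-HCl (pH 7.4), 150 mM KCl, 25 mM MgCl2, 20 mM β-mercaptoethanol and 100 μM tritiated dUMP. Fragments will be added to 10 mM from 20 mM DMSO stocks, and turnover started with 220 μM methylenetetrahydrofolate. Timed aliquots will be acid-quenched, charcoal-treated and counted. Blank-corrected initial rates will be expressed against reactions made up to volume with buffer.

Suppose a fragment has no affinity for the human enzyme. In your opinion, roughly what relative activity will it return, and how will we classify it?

Reaching 10 mM fragment from a 20 mM stock means that half of each test reaction is stock solution, so the enzyme works in 50% DMSO. The reference reactions receive buffer instead. Enzymes commonly tolerate a few percent DMSO, but 50% is likely to disrupt folding and substrate binding severely. Blank correction removes background counts and cannot restore that lost activity, while triplicates will simply reproduce the loss.

A matched DMSO control would expose the problem, though it would probably leave too little turnover for a useful assay. The remedy is to use stronger stocks or less fragment: a 200 mM stock, if soluble, gives 10 mM at 5% DMSO, and the present stock gives 1 mM at 5%. Confirm that the enzyme tolerates that level and include it in every reaction.

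As written, a fragment with no affinity will probably return activity near zero, or at most a small fraction of the control, and you will wrongly classify it as a nonselective compound that inhibits the human enzyme.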